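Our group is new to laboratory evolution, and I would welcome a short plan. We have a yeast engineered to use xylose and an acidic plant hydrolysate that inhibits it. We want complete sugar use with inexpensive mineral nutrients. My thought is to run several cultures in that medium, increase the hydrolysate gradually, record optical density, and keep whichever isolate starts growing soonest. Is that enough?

A winner picked that quickly could look fully adapted yet barely touch xylose. Underfed cultures can stall before reaching this last substrate, leaving little selection for consuming it.

Supplement a majority of your lines with yeast extract at 10 g/L, and let them exhaust the xylose each round. Dilute back to OD600 0.1 or lower so that the cells must really adapt. At the end, return isolates from all lines to concentrated mineral-supplemented hydrolysate, and judge leftover xylose and biomass first. Some enriched isolates can keep their ability there, but support is limited, so let that screen decide.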